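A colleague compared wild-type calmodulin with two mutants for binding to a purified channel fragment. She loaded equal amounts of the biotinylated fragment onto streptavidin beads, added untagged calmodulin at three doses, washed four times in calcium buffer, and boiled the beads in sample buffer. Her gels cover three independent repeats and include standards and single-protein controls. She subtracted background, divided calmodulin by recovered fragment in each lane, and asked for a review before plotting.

Keep the division by recovered fragment and make the plot. That calculation becomes misleading when the amount of bait surviving the washes depends on whether its partner is bound. This can happen with His-tagged bait on metal-affinity beads, where imidazole strips some bait and a bound partner may help retain it. Wild type then has a larger denominator, which makes mutants look less impaired.

Here the fragment is held through biotin and streptavidin. That attachment withstands ordinary washes with or without calmodulin, so there is no appreciable loss for binding to prevent. Differences in the fragment band should reflect lost beads, elution and loading, which are what the division is meant to correct.

She can finish as follows.

1. Confirm that the bands fall within the range of the standards, and convert each protein to pmol using its own curve from the same gel.
2. For each variant and dose, subtract the calmodulin recovered on beads without fragment. This removes the contribution from nonspecific sticking.
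3. Divide that net amount by the fragment recovered in the same lane.
4. Divide each mutant's value by the wild-type value at the same dose within the same repeat to obtain relative binding.
5. Plot the three independent values and their mean at each dose, so readers can see the scatter.
6. Include the fragment amounts, with the fragment-only lanes, in the supporting data. They document that recovery was steady and help identify any tube that lost beads.

The legend should state that calmodulin was background-subtracted and normalized to recovered fragment. It should describe the result as relative binding under these conditions, because complexes can dissociate during washing and a pull-down does not directly measure affinity. Her analysis needs no redesign.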